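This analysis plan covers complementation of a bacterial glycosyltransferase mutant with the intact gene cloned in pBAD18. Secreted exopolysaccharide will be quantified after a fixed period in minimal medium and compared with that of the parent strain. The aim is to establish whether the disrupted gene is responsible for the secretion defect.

Score the uninduced culture as a primary test alongside one given 0.2% (w/v) arabinose, both without glucose, against the empty-vector mutant. Induction hides rescue of secretion by Erwinia amylovora EAMY_2231, the one established case, so an induced-only verdict is unsafe for an untested gene.

If induced rescue is poor, compare induced wild type carrying the gene with induced wild type carrying empty vector. Reduced growth or polysaccharide per cell density means that the failure cannot exclude the gene. Record reproducible uninduced rescue as complementation, even when arabinose abolishes it.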